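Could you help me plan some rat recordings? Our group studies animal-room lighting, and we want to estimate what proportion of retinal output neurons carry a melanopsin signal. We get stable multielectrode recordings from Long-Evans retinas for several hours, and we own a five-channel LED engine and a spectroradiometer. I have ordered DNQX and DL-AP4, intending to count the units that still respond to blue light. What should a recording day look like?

Reserve the first part of the day for a drug-free test. Your planned count favours cells that spike on melanopsin alone, probably mainly M1, and in mice you would expect it to miss around two thirds of candidates. Weaker currents probably show up only on top of synaptic drive.

1. Using rat pigment sensitivities, build two spectra that differ in melanopsin excitation but match for both cone opsins. Rat M-opsin lies spectrally close to melanopsin, so calculate the achievable contrast beforehand. Even the melanopsin-low spectrum must transiently saturate rods, or rod differences could mislead you.
2. Allow 90 minutes of dark adaptation. Alternate the spectra for ten 10 s presentations apiece, with 80 s of darkness between presentations.
3. Flag units firing more to the high spectrum during the closing 5 s or the 10 s afterwards (t-test, p < 0.0025), with no comparable increase in the opening 0.5 s. If many units differ at onset, revisit your matching and brightness.
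4. Wash in 80 µM DNQX and 130 µM DL-AP4 until 500 ms flashes evoke nothing.
5. Present 460 nm light for 10 s, ten times, 90 s apart, at about 15.7 log melanopsin-effective photons/cm²/s. Move a 10 s window from onset to 15 s past offset, and flag units whose peak beats the preceding 10 s baseline (p < 0.0025).
6. Count every unit flagged at either stage, and divide by all light-responsive units. This rule matters most, because cells that respond under drugs usually fail the spectral comparison.

Describe drug-resistant responders as probably M1-enriched, spectral-only cells as putative non-M1, and the others as having no detected input. A spectral pass does not establish intrinsic photosensitivity, and the weakest types may still be missed.

These are mouse settings, and even in mice findings differ between groups. Check them with melanopsin-knockout tissue, ideally rat. Without that control, report your proportion as provisional, since a sizeable minority of positives may be false.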